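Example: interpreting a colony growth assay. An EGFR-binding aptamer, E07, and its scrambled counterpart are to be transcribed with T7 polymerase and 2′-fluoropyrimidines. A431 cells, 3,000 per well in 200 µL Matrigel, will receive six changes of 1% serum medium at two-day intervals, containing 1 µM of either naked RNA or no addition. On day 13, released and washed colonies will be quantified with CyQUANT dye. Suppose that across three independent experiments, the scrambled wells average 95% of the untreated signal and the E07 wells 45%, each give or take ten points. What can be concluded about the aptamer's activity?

CyQUANT fluoresces on binding nucleic acid, so the signal approximates the amount of cellular material recovered. The added RNA could in principle contribute, particularly if E07 remains bound or is internalised. However, washing removes free RNA, and even a few million retained aptamers per cell would weigh roughly 0.1 pg, against ten or more picograms of cellular nucleic acid. This small contribution would also raise the E07 signal, so it cannot explain a fall.

A second possibility is a general effect of the RNA preparation. T7 transcripts can carry 5′-triphosphates and double-stranded by-products that trigger innate responses, and modified nucleotides could be toxic during prolonged exposure. The scrambled RNA shares the synthesis, chemistry and dose, yet gives 95% of the untreated signal. An artefact would therefore need to halve growth with one sequence while sparing the other. Differences in folding make that conceivable, but it is unlikely with naked, 2′-fluoro-modified RNA, which reaches the cytosol poorly. If E07 had no specific activity, its wells should resemble the scrambled wells.

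Unequal recovery from Matrigel could also lower the reading, especially if smaller colonies were lost during washing. However, it would have to remove about half the material selectively from E07 wells in three experiments. Ordinary pelleting recovers even single cells, and a size-dependent loss would itself imply that E07 had changed the colonies.

The supported conclusion is that 1 µM E07, repeatedly supplied without a transfection agent, inhibits A431 growth in Matrigel in a sequence-dependent manner. The day 13 signal is about 55% below untreated and 53% below scrambled, well beyond the stated variation. Interference with EGFR is the likeliest explanation, although this endpoint does not establish that mechanism, distinguish slower division from increased death, or provide an IC50.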